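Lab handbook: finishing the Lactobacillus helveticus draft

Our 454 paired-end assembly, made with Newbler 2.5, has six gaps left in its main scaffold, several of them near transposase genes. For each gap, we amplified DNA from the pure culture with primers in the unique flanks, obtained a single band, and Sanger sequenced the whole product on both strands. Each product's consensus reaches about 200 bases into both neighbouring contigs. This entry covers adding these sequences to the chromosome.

Use an ordinary merge, requiring agreement throughout each overlap.

That requirement causes trouble when the bridge is a collapsed repeat contig. Such a contig pools reads from several loci and may end in the flank of just one, so its tip has to be trimmed at the others. Here, each bridge was sequenced from a single product of a single locus. Its ends belong at that locus and should match.

1. Inspect the traces and remove low-quality calls and primer sequence. Read ends are unreliable, and primer bases report the oligonucleotide instead of the template.

2. Align each consensus to its two flanking contigs with BLASTN, searching both strands, because the product may have been assembled in either orientation.

3. Confirm that the flanks appear in the order and orientation given by the scaffold. This checks that the intended locus was amplified.

4. Require each overlap to run from the end of the product to the gap-facing end of the contig. If the alignment stops early, hold the join and examine the traces, sample labels and underlying 454 reads. There is no reason to expect a foreign tip on this product, so the disagreement needs explaining.

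5. Merge the sequences, counting each overlap once. Pasting in the whole product would duplicate about 200 bases on each side. Settle isolated homopolymer differences from clean Sanger traces, since 454 often miscalls run lengths.

6. Compare the primer-to-primer distance with the band size, and the added length with the paired-end gap estimate. A large discrepancy can reveal missing or duplicated sequence.

7. Remap the read pairs and inspect both junctions. Continuous coverage and correctly spaced pairs give independent support for the join. Then record the gap as closed and archive its traces.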